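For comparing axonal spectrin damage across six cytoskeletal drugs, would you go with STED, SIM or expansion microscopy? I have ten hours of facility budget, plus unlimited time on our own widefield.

I would use expansion microscopy on your widefield, since ten hours is thin for six drugs plus vehicle in triplicate. Fourfold expansion turns the 190 nm spectrin period into about 760 nm, which is easily resolved.

Stain βII-spectrin with Alexa 488 or 568 (647 survives poorly), anchor with AcX, and image cell side down on polylysine-coated glass, ideally with a 60x water objective. Measure each gel's expansion factor, and allow two or three weeks to optimize on controls. On unexpanded coverslips, also measure the fraction of tubulin-positive length carrying spectrin, since a drug can preserve periodicity yet leave bare stretches, as jasplakinolide may in sensory axons.

Spend the facility hours on STED of vehicle, a latrunculin control and your main hits. If the gels stay too dim, use STED throughout, at about 20 minutes per coverslip. SIM resolves the period only narrowly, so it could miss partial damage.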